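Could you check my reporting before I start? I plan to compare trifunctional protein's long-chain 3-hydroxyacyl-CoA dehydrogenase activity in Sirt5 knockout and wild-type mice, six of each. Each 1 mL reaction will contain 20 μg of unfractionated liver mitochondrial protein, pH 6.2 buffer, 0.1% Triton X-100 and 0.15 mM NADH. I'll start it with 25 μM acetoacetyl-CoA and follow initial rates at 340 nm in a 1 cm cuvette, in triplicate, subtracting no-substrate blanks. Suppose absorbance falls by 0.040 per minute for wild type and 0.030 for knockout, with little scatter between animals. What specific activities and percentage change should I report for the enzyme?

The arithmetic is simple. With an NADH extinction coefficient of 6.22 per mM per cm, a fall of 0.040 per minute in 1 mL is 6.43 nmol per minute, or about 322 nmol/min/mg for 20 μg of protein. The knockout rate gives about 241 nmol/min/mg.

The difficulty is which enzyme produces those rates. Acetoacetyl-CoA has a four-carbon acyl chain, and the dehydrogenase of trifunctional protein (TFP) prefers long chains and has very little activity on it. Your unfractionated liver mitochondria also contain abundant short-chain 3-hydroxyacyl-CoA dehydrogenase (HADH), which reduces this substrate readily, and Triton will give it full access. The no-substrate blank cannot remove that contribution, because it is substrate-dependent. Acetoacetyl-CoA might give a usable signal with purified TFP, but here TFP would have to supply at least a quarter of the wild-type rate, and lose all of it, to explain your difference. Its likely share is far smaller. Sirt5 acts on many mitochondrial proteins, so a change in HADH is plausible, while TFP could have risen, fallen or stayed the same.

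A smaller concern is substrate depletion. Complete reduction of 25 μM substrate gives an absorbance change of only about 0.16, so wild type would consume a quarter of it in a minute. Fitting the first 15 to 20 seconds, or using less protein, should handle that.

I would report 322 and 241 nmol/min/mg, a 25% decrease, only as acetoacetyl-CoA-dependent, predominantly short-chain 3-hydroxyacyl-CoA dehydrogenase activity. These data would give no specific activity or percentage change for TFP. Before starting, switch to 3-ketopalmitoyl-CoA and keep acetoacetyl-CoA as a parallel short-chain measurement. Since HADH has some activity on longer chains too, confirm the assignment by immunodepleting TFP or assaying a washed membrane fraction.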